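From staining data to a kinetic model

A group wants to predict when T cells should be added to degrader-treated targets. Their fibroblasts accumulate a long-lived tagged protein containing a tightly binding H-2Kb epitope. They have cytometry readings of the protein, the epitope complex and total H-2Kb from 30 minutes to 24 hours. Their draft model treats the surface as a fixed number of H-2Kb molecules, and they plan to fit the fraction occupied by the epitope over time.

The number of surface molecules should be allowed to vary. Class I needs peptide to leave the endoplasmic reticulum efficiently and remain stable. When peptide is scarce, destroying hours of accumulated antigen can bring additional complexes to the surface. Dividing by total H-2Kb then understates induction by the total's own fold increase, and can distort both the height and timing of the fitted peak.

Prepare the model's inputs as follows. At each time, subtract the fluorescence of stained antigen-free cells from the epitope signal. Fit that corrected signal directly, with total H-2Kb as a separate measured curve. Keep the early samples, because presentation can peak near two hours and fade as the antigen runs out.

Before attributing any H-2Kb increase to the antigen, repeat the treatment with H-2Db staining and parental fibroblasts. Peptide supply is supported if only H-2Kb rises, and only in cells with degradable antigen. This behavior has been shown in one macrophage line and has no established general size, so estimate it from the fibroblasts themselves.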